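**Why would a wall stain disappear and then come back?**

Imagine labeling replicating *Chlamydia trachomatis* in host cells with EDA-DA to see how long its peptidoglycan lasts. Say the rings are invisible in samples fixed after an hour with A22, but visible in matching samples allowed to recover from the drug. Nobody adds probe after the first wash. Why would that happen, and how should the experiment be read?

The rings come back because reusable label survives the wash and is incorporated when synthesis resumes. A22 inhibits MreB, which these bacteria need to make peptidoglycan. Both the disappearance and the return are established for strain L2 in cycloheximide-treated mouse fibroblasts, and even excess unlabeled D-Ala-D-Ala fails to prevent the return.

Why the signal goes in the first place is an open question. Perhaps rings normally turn over quickly and retained probe conceals it. Perhaps they are fairly stable until disrupting MreB sets off their breakdown. Recovery fits either account.

The practical consequence is that constant fluorescence in untreated wells does not prove a durable wall. Label for 2 hours with 4 mM EDA-DA, wash, and incubate parallel wells for an hour with 75 µM A22 or no drug. Compare whole-inclusion totals, as growth dilutes average brightness. To detect reusable label, rinse further A22 wells and fix them 30 and 60 minutes later, supplying neither drug nor probe. Present the untreated result as net retention and the A22-dependent fall as loss under MreB inhibition.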